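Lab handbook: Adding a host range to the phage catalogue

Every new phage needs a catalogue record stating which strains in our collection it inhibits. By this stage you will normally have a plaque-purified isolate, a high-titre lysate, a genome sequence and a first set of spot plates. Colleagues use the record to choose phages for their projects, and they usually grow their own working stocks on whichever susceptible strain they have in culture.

Writing "narrow" after testing one lysate may misdescribe everyone else's stock. Grown on another strain, a phage inhibiting a tenth of a panel can inhibit roughly 70%. Evidence for shifts this large is limited, so measure each case.

1. Propagate on at least two permissive strains, even if their restriction-modification annotations match. Gene lists do not reveal enzyme activity.
2. Spot the stocks together at equal titre in triplicate, so dose cannot explain differences. Score clear, turbid or absent.
3. Catalogue each phage and host pair separately, because the range belongs to the pair.
4. Calculate Dice similarity, since equal totals can hide different targets: twice the shared positives divided by the sum of both stocks' positives.
5. If stocks differ, gradient-purify, retest and sequence them to check for soluble inhibitors, mutations and contaminating prophages. Pure stocks with identical genomes can still differ severalfold.
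6. Plate dilutions and divide test-strain titre by reference-strain titre, because clearing need not mean replication.
7. Swap hosts and retest. A range that follows the latest host indicates a non-genetic effect. Methylation remains only a suspect until native DNA modifications are compared.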